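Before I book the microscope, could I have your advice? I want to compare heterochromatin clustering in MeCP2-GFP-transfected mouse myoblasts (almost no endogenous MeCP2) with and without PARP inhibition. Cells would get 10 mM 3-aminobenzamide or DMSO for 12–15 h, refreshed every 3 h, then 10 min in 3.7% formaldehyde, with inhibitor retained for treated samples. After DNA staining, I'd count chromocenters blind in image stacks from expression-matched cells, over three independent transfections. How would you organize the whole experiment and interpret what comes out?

Let's put the dose and the clocks side by side. 3-Aminobenzamide inhibits PARP at roughly tens of micromolar, so 10 mM gives a few hundredfold excess, enough to allow for competition from cellular NAD. Cells will not deplete it in 3 h. Existing poly(ADP-ribose) largely turns over in minutes, while chromocenters merge over hours, so 12–15 h should allow both. Keeping inhibitor in the fixative sensibly blocks late synthesis.

Could the drug change clustering without MeCP2? It affects other PARP substrates and, at this dose, can disturb metabolism and growth over much of a roughly 20 h cell cycle. Suppose, for illustration, MeCP2 cells fall from 20 chromocenters to 16. The drug alone would need to cause a similar 20% fall to explain that. Cell-cycle shifts in overnight, subconfluent cultures probably do less, and cells lacking MeCP2 let us measure this directly. We also need matched solvent, since even a 1 M stock gives 1% DMSO.

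We would therefore split each MeCP2-GFP transfection and a parallel GFP-only transfection between inhibitor and vehicle, giving four groups with identical medium changes and density. We start treatment as expression appears, fix together, and collect roughly 30–50 expression-matched nuclei per group, or about 360–600 over three experiments. We count in the DNA channel, record chromocenter volume and total DNA signal, and confirm inhibition with a poly(ADP-ribose) blot from parallel wells.

With those groups, we can book the microscope. We expect MeCP2 to reduce chromocenter number and inhibition to give modestly fewer, larger chromocenters still, with little change in GFP-only cells. That would mean PARP activity restrains MeCP2-driven clustering. An equal proportional shift in GFP-only cells would indicate a general chromatin effect, while no shift despite confirmed inhibition would mean no detectable restraint at that expression level. Showing that MeCP2 itself is the relevant substrate would then take a modification-deficient variant.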